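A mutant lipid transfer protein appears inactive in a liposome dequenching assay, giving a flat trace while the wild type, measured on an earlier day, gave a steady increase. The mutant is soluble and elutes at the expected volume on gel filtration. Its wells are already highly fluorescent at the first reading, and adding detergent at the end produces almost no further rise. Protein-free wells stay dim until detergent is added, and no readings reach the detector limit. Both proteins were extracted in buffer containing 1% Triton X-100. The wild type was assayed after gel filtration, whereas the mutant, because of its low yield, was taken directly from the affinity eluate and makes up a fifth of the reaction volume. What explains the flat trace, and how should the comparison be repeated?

Triton carried over in the mutant eluate has almost certainly dissolved the liposomes before the first reading. If the eluate still contains 1%, the reaction contains 0.2%, over ten times the critical micelle concentration. The probe is therefore already fully dequenched, which explains the bright start and the lack of response to more detergent. The mutant's activity remains unknown.

1. Confirm this by adding protein-free elution buffer at a fifth of the reaction volume. An immediate jump implicates the buffer, although a negative result doesn't exclude detergent carried with the protein.
2. Purify both proteins identically. Wash the resin with at least 20 to 30 column volumes of detergent-free buffer, elute without detergent and gel filter into the same buffer. If yield is limiting, scale up, use a small analytical column, or treat both with Bio-Beads and remeasure protein. Avoid relying on dialysis or spin concentration, which remove Triton poorly and, in the latter case, can enrich it.
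3. Assay both on the same day with one liposome batch, at equal concentrations and added volumes, alongside a buffer control. Record a baseline before adding protein, finish with detergent and compare normalised initial rates.

Include a well containing both proteins. If the wild type still works there, a flat, dim trace from the mutant alone indicates a real defect.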